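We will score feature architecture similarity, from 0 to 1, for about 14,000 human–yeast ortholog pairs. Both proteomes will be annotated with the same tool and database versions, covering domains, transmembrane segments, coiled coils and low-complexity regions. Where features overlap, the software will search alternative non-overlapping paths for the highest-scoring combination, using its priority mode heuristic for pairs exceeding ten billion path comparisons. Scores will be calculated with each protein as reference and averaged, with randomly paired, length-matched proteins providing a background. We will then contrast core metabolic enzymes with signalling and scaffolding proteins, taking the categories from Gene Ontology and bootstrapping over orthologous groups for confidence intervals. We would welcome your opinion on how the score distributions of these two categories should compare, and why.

The switch to priority mode above ten billion path comparisons deserves a look, because a heuristic can miss the best combination of features. It will also be used mostly on long, repetitive, multidomain proteins, so any underestimate would fall more heavily on the signalling and scaffolding category.

To produce a category difference, however, it would have to affect many pairs and lower their scores substantially. Reaching that threshold takes numerous overlapping annotations, which only a small minority of pairs will have. Even there, the competing features are usually alternative descriptions of the same region, such as equivalent Pfam and SMART domains, so a slightly inferior path costs little. The heuristic should barely move either distribution.

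Core metabolic enzymes should score higher, with a tight peak near 1 and a modest lower tail from fusions and targeting extensions. Most consist of one or two catalytic domains whose arrangement is constrained by chemistry shared between humans and yeast.

Signalling and scaffolding proteins should show a lower median and a broader distribution. Their interaction domains are gained, lost and duplicated more readily, while coiled coils and low-complexity regions turn over quickly. Compact members, such as small GTPases, will still score highly, so expect considerable overlap.

Both categories should sit well above the length-matched random background. The design is sound, and bootstrapping over orthologous groups appropriately prevents expanded families from inflating your confidence in the difference.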